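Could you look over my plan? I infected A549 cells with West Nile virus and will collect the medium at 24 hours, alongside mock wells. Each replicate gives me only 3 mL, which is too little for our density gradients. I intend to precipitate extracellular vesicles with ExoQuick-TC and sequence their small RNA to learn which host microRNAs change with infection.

Your infected medium contains virions, which ExoQuick will collect too, putting their RNA into just one group. Fortunately, heat breaks these virions more readily than vesicles.

Clarify the medium, add RNase A to 1 U/mL without detergent, and then heat at 56°C for an hour. Spin at 3,000 × g for 15 minutes at 4°C and precipitate the supernatant. Treat mocks identically.

The enzyme digests exposed genomes while surviving vesicles protect their cargo. Heat alone removes infectivity but leaves traces of viral RNA, so check a pilot by both RT-PCR and plaque assay.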